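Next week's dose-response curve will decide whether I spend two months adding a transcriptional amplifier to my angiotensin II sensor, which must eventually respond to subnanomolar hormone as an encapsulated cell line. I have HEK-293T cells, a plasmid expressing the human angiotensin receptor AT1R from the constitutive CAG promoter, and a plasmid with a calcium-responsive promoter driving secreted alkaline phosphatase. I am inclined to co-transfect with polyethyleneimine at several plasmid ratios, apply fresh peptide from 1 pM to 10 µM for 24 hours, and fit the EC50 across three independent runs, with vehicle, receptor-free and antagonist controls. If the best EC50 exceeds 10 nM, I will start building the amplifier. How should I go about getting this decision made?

What would an EC50 above 10 nM actually describe? Polyethyleneimine delivers very unequal plasmid loads, and the medium pools phosphatase from every cell. Heavily loaded cells can dominate, with many reporter copies leaking and abundant AT1R raising basal signalling. Changing plasmid ratios leaves that spread intact. The eventual line will carry a few integrated copies and be selected for performance, so its sensitivity could differ substantially. Three runs would reproduce the mismatch faithfully.

Does the hormone stay at the concentration added? Suppose a well holds 50,000 cells with a million receptors each. That is about 80 femtomoles of receptor, whereas 100 microlitres of 0.5 nM peptide contains only 50. Binding and internalisation could therefore drain the low doses, while cellular and any serum peptidases remove more over 24 hours. Fresh stock does not prevent this, and the curve would shift rightwards relative to a capsule receiving a continuous supply.

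Could unrelated calcium signals or endogenous phosphatase mislead me? The vehicle, receptor-free and antagonist controls should reveal those, so I can dismiss them.

Is the midpoint even the right criterion? With a Hill slope of one and an EC50 of 10 nM, 0.5 nM gives about five percent of the maximal increase. For a quiet clone with hundredfold induction, that is nearly six times baseline. For a leaky transient population with threefold induction, it is only ten percent above baseline. The same EC50 can thus describe a useful or useless sensor, and an amplifier might simply magnify the leak.

I am fairly sure the transient cutoff risks triggering an unnecessary build, although I cannot promise that integration will close the gap. I would use next week's experiment to confirm function and choose a starting ratio, then make the stable clones the application needs anyway. I would screen those at subnanomolar doses with regularly replenished peptide, and build the amplifier only if the best clones still give too little output.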